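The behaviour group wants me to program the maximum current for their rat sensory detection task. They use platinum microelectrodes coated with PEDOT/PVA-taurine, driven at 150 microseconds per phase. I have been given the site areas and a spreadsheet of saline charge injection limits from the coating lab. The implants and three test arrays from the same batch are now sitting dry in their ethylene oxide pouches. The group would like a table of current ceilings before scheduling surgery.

Any ceiling I calculate is proportional to the injection limit I feed in, and the spreadsheet predates drying and sterilisation. Those steps are likely to have pulled the limit down. Converting the old values could therefore permit currents that polarise the electrodes too far. Matching storage capacities wouldn't rescue the spreadsheet, as that measure can initially miss the change.

So the table has to wait for the three test arrays. Once they are aerated, I'll soak them to full hydration in buffered saline and step up charge-balanced biphasic pulses at 150 microseconds per phase. My stopping point is −0.6 V against Ag/AgCl, read at the close of the cathodic phase with the access voltage removed. The new limit is current × phase width / geometric area.

I'll average within arrays and use their spread to choose a margin. Each provisional ceiling is then the new limit × site area / phase width, less that margin. Too little is known to borrow someone else's loss factor. The ceilings stay provisional until we have checked polarisation in the implanted animals with the task's pulses.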